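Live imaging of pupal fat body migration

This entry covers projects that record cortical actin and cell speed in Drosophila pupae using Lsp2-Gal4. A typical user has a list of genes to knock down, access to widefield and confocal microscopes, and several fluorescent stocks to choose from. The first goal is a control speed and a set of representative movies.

1. Choose LifeAct-GFP. It has no significant effect on speed here, unlike Utrophin-GFP and GMA-GFP.
2. Never approve a reporter on looks or precedent. Utrophin-GFP visibly distorts actin, but GMA-GFP, although established in these cells, affects movement without those distortions.
3. Prepare about 20 nuclear mCherry pupae with the reporter and 20 without. Nuclei provide a readout independent of the actin label.
4. Record three hours of widefield stacks, beginning around 16 hours after puparium formation. Match region and interval, because abdominal cells are slower and sparse sampling lowers measured speed.
5. Use corrected tracks of at least 90 minutes, and average distance travelled per minute within each animal, since pupae are the replicates.
6. Report bias = (reporter speed / control speed) − 1 with its confidence interval. Even a small bias matters beside a 15% knockdown effect.
7. Image horizontally moving cells by confocal every 30 seconds for 20 minutes, because dynamics must also be normal. Expect about two waves per cell, peaking at the rear, and a shifting, partial meshwork.
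8. Recheck after changing tissue, driver, insertion or fluorophore. The recommendation rests on particular transgenes in one setting.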